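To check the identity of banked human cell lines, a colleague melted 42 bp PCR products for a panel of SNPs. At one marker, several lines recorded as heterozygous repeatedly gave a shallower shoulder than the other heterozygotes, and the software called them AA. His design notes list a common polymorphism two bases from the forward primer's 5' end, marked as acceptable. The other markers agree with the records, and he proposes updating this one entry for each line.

Leave the records unchanged and sequence both primer sites. Even a 5' mismatch can delay copying of one chromosome, pulling a heterozygote's curve toward the homozygote of the fully matched allele. Two heterozygote shapes are the warning. Support for this effect is slim, so test it directly: with external primers, read about 500 bp around the marker from a disputed line, a standard heterozygote and a homozygote. If a binding site varies, substitute another marker, or shift the primer onto invariant sequence and validate afresh.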